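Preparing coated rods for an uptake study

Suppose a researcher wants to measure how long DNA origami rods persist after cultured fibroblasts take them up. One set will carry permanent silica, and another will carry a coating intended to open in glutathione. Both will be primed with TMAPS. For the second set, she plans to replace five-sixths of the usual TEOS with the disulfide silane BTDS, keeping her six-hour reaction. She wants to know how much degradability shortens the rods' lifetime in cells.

This comparison requires coatings that really differ in degradability, and partial substitution does not guarantee that. On origami crystals, the same blend resists dissolution by glutathione, presumably because TEOS outpaces BTDS during growth.

The starting recipe should therefore replace all the TEOS. To 50 µL of 50 nM rods, add six moles of TMAPS per mole of nucleobases, followed by 125 moles of undiluted BTDS on the same basis. Rotate for four days, as several hours is too short for BTDS to protect separate origami.

Because findings on blends vary among laboratories, test any candidate mixture beside this preparation, matching dose and duration. Incubate portions of each for three hours with and without fresh 10 mM glutathione. Wash, hold for three hours in magnesium-free Tris-acetate-EDTA, and compare with uncoated rods by gel or electron microscopy. Judge whether the rods survive, since a disrupted coating can leave much silica behind. Opening inside fibroblasts needs its own confirmation.

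For this study, the researcher should prepare BTDS-only rods and begin lifetime measurements once they pass both checks.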